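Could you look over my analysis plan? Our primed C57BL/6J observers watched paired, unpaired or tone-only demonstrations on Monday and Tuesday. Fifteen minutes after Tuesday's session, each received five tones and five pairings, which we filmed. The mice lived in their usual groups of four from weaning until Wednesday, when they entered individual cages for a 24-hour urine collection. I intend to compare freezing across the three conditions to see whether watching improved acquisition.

Your comparison can go ahead as planned. Individual caging is a concern when C57BL/6J observers live alone from the day before observation or between sessions, because it can weaken their later fear acquisition. Yours stayed with cagemates until Wednesday, after all the freezing had been filmed, so the move cannot have affected those scores. The 15-minute wait is a normal part of the procedure.

1. Score the videos blind to condition, using the full 30 seconds of each tone-only trial and the 28 seconds before each shock.
2. Divide immobile time by scored time and multiply by 100.
3. Treat trials 1–6 as fear acquired socially, since the first paired shock arrives after the sixth scoring window. Treat trials 7–10 as direct acquisition.
4. Fit condition, trial and their interaction, accounting for repeated measurements and shared cages.
5. Estimate the boost from paired versus tone-only observers. Use paired versus unpaired observers to judge how much depends on the association.

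Plot the curves as well, because freezing near the ceiling can conceal differences. No housing adjustment or additional cohort is needed.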